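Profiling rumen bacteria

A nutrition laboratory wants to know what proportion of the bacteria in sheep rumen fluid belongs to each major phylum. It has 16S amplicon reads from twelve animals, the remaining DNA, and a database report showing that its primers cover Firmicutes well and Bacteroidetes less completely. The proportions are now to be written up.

Most people would first label the Bacteroidetes figure a minimum. Yet it could be too high, since a poorly covered phylum gains reads whenever its local members amplify better than the community average. Run phylum-specific and total-bacteria qPCR on the remaining DNA, then calculate read share ÷ (phylum copies/total copies). Beyond replicate scatter, values above one indicate excess and values below one indicate loss. Look for both. Compare these ratios with weighted primer scores and plain mismatch counts. The plain counts may follow sequencing better, although evidence for that is limited.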